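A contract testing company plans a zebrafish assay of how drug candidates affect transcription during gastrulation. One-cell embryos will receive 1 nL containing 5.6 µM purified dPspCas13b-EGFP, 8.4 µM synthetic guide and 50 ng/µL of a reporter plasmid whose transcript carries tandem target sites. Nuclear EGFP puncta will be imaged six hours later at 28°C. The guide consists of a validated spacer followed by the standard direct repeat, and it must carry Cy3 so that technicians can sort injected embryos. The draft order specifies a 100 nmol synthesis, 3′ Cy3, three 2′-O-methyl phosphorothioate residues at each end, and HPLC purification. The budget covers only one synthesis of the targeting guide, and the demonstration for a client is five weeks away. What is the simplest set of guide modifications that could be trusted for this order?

I first need to work out which end of this guide does what. The spacer is at the 5′ end and the direct repeat at the 3′ end, so the draft puts a bulky dye and three altered residues on the part that Cas13b must recognize. Symmetrical end protection is familiar from Cas9 guides, but that does not establish that this protein tolerates it.

If those changes weakened loading, I would see red embryos with diffuse EGFP and few puncta, which could look just like transcriptional inhibition. Sorting would not warn me, because Cy3 fluoresces whether its guide is bound, free or degraded. Neither a validated spacer nor HPLC purification tests the modified repeat. Interference is only a risk, but with one synthesis I would rather avoid it.

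Could I simply move the dye to the 5′ end? That end pairs with the target and should be more accommodating of an attachment. Since I need binding without cleavage, a slight disturbance at the spacer's tip seems tolerable, especially with tandem sites.

Might I then omit all other protection? The guide must last six hours at 28°C, and decay would also erase puncta. A 5′ dye offers some shielding, but the spacer is probably the more exposed part of the complex. Three protected residues there are inexpensive and should preserve pairing.

Leaving the 3′ end bare is my main remaining worry. However, the protein is supplied ready-made, so the repeat can be sheltered from the outset. The guide is also in excess, at 8.4 ÷ 5.6 = 1.5 per protein, so losing unbound molecules should matter little.

I would order 5′ Cy3, three 2′-O-methyl phosphorothioate residues at the 5′ end only, and a completely unmodified direct repeat, keeping the scale and HPLC purification. I expect visible puncta at six hours, with moderate confidence; the draft might also work, but it stakes more on the repeat's tolerance. My two precautions are to preassemble the complex before injection and to test it on arrival in untreated embryos, with and without the reporter plasmid, well before the client visits.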